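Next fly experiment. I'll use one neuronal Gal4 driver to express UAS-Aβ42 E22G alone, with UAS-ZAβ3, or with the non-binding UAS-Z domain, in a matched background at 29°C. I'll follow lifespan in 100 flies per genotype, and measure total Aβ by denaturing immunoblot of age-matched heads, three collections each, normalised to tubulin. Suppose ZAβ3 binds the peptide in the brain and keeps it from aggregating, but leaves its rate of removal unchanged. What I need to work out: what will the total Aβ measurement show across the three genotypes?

A denaturing blot of total Aβ, with aggregates fully solubilised and complexes dissociated, counts peptide whether it was free, bound or aggregated in the brain. The amount at a given age is what has been made minus what has been removed. Binding changes the peptide's state, but with removal unchanged, it can only lower the total if production falls.

Could a second UAS transgene lower production by competing for Gal4? One extra construct usually has little effect, and the Z-domain flies carry the same extra UAS load as the ZAβ3 flies. Any dilution would lower both together relative to Aβ alone, so it cannot create a difference in the comparison that tests binding.

I therefore expect about the same Aβ-to-tubulin ratio in all three genotypes, within the scatter of three collections, and in particular no drop with ZAβ3 relative to Z. The ZAβ3 flies may well live longer if aggregation drives the toxicity. Longer life with unchanged total Aβ would fit protection by sequestration, without increased clearance.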